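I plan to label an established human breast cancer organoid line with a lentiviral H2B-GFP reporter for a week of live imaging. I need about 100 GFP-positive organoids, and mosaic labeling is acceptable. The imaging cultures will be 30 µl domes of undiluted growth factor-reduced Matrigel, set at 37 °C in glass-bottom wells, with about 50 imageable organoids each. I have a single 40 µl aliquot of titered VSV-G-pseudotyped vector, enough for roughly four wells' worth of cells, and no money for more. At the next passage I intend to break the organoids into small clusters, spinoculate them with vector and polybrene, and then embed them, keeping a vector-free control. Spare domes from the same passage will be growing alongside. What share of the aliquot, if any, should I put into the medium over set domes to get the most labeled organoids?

The aliquot covers about four wells, which means roughly 200 imageable organoids, so I need about half of them labeled. There isn't much slack, and any vector placed over domes comes straight out of the spinoculation.

A green nucleus requires a particle to reach a cell, enter and integrate. Lentiviral particles are around 100 nm across, and undiluted Matrigel is a dense mesh that I expect to slow or trap most of them. Growth factors get through, but they are far smaller. The vector would also be diluted in the overlying medium and lose activity over hours at 37 °C. VSV-G and polybrene help once a particle is near a membrane, but neither carries it through the gel.

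The spare domes are tempting because they offer more organoids for no extra handling. But vector is what limits me, and those organoids would be the hardest to reach. I might even see some GFP and think the overlay had worked, when it came from organoids at the gel surface or cells spreading on the glass around the edge. Surface organoids may also lie beyond my working distance, so that signal would add little to the usable count.

Small clusters in suspension meet concentrated vector directly, and accepting mosaics works in my favor. If a cluster has ten exposed cells and each has an independent 10% chance of transduction, about 65% of clusters will carry a label. That is only an illustration, but it shows that modest efficiency could be enough. Debris or carried-over fluorescence shouldn't fool me, since real H2B-GFP is nuclear and persists through division, and the vector-free control shows the autofluorescence. Some clusters may die from handling, though the spare domes can replace cells and nothing can replace the vector.

So none goes over set domes. I'll use all 40 µl on four wells' worth of small clusters, washed well free of old Matrigel so that it doesn't shield them, then spinoculate and embed as planned. I'm confident this gives the most labeled organoids, and moderately confident it reaches 100. The spare domes stay as untransduced backup.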